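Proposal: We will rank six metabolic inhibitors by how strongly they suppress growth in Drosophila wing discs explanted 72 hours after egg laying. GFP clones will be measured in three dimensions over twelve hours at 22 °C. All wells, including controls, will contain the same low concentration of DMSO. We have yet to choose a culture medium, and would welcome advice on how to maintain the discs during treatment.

Review: Solvent effects are the customary objection, but matching DMSO across wells deals with that.

The weaker point is that the assay needs untreated tissue to keep growing for many hours away from the animal. Isolation ends the body's removal of inhibitory substances along with its supply of nutrients. If the controls slow for that reason, there is little growth left for any treatment to suppress.

The obvious choice, standard low-ecdysone medium, was developed mainly for older discs. Young ones may stall in it while appearing sound, probably because adenosine escapes the enzymes that clear it in larvae. Differences from the controls would shrink, and a compound that acts only after several hours could be dismissed as inactive.

I recommend Grace's medium with 5 mM Bis-Tris at pH 6.6–6.7, 5% fetal bovine serum and antibiotics. On the day, add 20 nM 20-hydroxyecdysone and about 8.3 ng/ml adenosine deaminase. Methoprene can be left out, as it reportedly doesn't help.

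Support for the enzyme is qualitative, and preparations vary, so record its specific activity and compare drug-free siblings with and without it before screening. Look for hourly growth that holds up late in the run, with a doubling time near eight hours as a rough guide. Any early plateau should be put to this test before the authors add insulin or decide that young discs cannot grow for longer.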